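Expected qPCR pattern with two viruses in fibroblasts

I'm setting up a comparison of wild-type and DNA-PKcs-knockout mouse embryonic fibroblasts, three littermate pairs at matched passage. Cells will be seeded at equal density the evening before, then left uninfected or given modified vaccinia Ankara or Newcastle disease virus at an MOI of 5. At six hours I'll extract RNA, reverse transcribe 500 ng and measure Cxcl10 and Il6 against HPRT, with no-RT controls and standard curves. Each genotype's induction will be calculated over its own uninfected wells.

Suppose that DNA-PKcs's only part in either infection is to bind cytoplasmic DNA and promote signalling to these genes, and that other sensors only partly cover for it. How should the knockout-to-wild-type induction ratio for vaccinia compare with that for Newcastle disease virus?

I start with what each virus presents to the cell. Modified vaccinia Ankara brings double-stranded DNA into the cytoplasm, where DNA-PK can meet it after uncoating. Newcastle disease virus has an RNA genome, makes no DNA intermediate and is sensed mainly through RIG-I, so it should bypass DNA-PKcs.

I wonder whether vaccinia could suppress this pathway in wild-type cells and erase the difference. Ordinary vaccinia strains do antagonize DNA sensing, but the Ankara strain has lost much of that activity and readily induces innate genes. Suppression would have to be nearly complete, which is unlikely.

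Could knockouts simply be infected less efficiently? The supposition gives DNA-PKcs no role in entry, and the cells are matched for background, passage and density. A chance difference would need to recur across three pairs, and general resistance to infection would lower the Newcastle response too. I don't expect that to drive the result.

I therefore expect a lower knockout-to-wild-type ratio for vaccinia than for Newcastle disease virus, for both Cxcl10 and Il6. The Newcastle ratio should be near one. The vaccinia ratio should be clearly below one, with some induction remaining in the knockouts and the exact value depending on how much other sensors, such as cGAS, cover.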